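A drug sensitivity assay is meant to sort cancer cell lines into responders and nonresponders. With inhibitors of the enzyme MTAP, some lines look resistant at six days but are highly sensitive by twelve, possibly because they initially make extra enzyme. Any test timed for its quickest subjects risks writing off the slower ones.

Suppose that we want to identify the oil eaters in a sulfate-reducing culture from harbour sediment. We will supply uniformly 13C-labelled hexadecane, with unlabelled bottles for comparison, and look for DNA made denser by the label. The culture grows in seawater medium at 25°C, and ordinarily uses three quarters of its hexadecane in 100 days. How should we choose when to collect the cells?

The tempting answer, 100 days, takes its clock from cells on one diet and imposes it on cells on another. If the second group is slower, unfinished work will resemble inability. The unlabelled culture is our fast cell line, and the labelled one may be the late responder, leaving real oil eaters with too little heavy DNA to be recognised.

Heavy carbon usually changes reaction rates by only a few percent. Nevertheless, methane-producing cultures can take many weeks longer on fully labelled hexadecane, and nobody knows why. Sulfate reducers may or may not do likewise. Following sulfate consumption in both treatments, corrected against bottles without hexadecane, should tell us.

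Allow about 200 days, and collect each treatment at three-quarters conversion. If dates must be fixed blind, a reasonable guess is days 90, 100 and 115 for controls, and days 105, 140 and 170 for labelled bottles. Then measure the remaining hexadecane, and compare bottles that have consumed similar amounts.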